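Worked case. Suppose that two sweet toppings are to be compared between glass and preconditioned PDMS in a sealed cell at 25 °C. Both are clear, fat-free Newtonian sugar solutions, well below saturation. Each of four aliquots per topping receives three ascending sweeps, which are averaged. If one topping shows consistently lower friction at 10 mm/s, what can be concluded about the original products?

Solution. Reusing a specimen raises the question of whether early measurements change what later ones see. For that to happen in the sample, it needs a structure that the test can lastingly disrupt. Cheese spreads have one: sliding probably merges their fat droplets into a lubricating coat, which is why their curves are best taken from first sweeps of fresh portions.

These toppings are single-phase solutions without fat. They have no droplets to merge, and the third sweep meets the same liquid as the first. Average all three sweeps within each aliquot, then compare the toppings using the four aliquot means apiece. A difference well beyond their scatter shows that one topping, as supplied, lubricates this contact better at 10 mm/s.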